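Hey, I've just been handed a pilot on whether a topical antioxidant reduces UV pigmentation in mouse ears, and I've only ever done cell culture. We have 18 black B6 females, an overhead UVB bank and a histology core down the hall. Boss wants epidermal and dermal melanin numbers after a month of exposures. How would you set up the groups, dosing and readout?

I'd run three groups of six: sham plus vehicle, UVB plus vehicle, and UVB plus antioxidant. Treat both ears alike, since grooming spreads topicals, and count each mouse as one replicate.

1. Confirm animal protocol approval and get handling training. Use mice around eight weeks old, with at least two cages per group and no ear tags or punches.
2. Measure UVB at ear height with a radiometer and filter out any UVC. Seconds of exposure equal mJ/cm² divided by mW/cm².
3. Start around 100 mJ/cm² three times weekly for four weeks, in individual compartments with positions rotated. Lamps differ, so reduce it if redness persists or ears peel. Shield your own eyes and skin.
4. Pipette 10 to 20 µL onto each ear's upper surface right after exposure, so the compound can't simply act as sunscreen.
5. Collect ears 48 to 72 hours after the last session. Fix one flat in formalin for 24 hours, marking the top, and freeze the other.
6. Ask the core for on-edge embedding, 5 µm sections and Fontana-Masson in one batch.

In QuPath or ImageJ, measure epidermal and dermal melanin separately per millimeter of ear length on each side of the cartilage, blinded, excluding follicles and averaging three sections. Don't use the underside as a control, since its dermal melanin can fall as the top's rises. That may vary with dose, so compare each side and their sum across groups, and claim a net dermal change only if the sum changes. Expect substantial dermal pigment even in shams, and only large effects to reach significance with six mice.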